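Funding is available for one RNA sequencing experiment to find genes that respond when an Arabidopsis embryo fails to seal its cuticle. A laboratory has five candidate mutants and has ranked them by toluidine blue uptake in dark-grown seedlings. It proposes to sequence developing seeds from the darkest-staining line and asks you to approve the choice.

Does the ranking identify a suitable line?

No. Even very leaky seedlings may come from normally sealed embryos, so the sequenced seeds could lack the defect of interest.

What should decide the choice?

Dissect stage-matched mutant and wild-type embryos. Stain uninjured ones for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, and rinse five times in tap water. Choose a line that clearly stains more than wild type.

Which stage should be tested?

Use full-sized embryos before drying. Wild type only starts resisting dye around mid torpedo, despite looking covered earlier, so young embryos conceal differences.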